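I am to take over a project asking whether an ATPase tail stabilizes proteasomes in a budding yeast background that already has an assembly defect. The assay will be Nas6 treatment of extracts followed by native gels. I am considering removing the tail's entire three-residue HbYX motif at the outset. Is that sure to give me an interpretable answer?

Most people would begin by removing just the last residue. In ordinary budding yeast that is enough for Rpt3 and Rpt5, but the Rpt2 mutant can look as resistant as wild type, so a contributing tail gets written off. Perhaps the remaining tyrosine still holds, or perhaps the defect is simply too small to see. Deleting the whole motif reveals the weaker Rpt2 effect.

Still, my answer is no, it is not sure to work here. Each full deletion normally leaves enough 26S in yeast, but my background is already compromised. The combination might be inviable or leave too little intact proteasome to challenge.

I'll start by constructing the full deletion, with the one-residue allele or a conditional allele in reserve. Before any treatment, I'll check viability and blot for 26S. If either is inadequate, I'll turn to the reserve, remembering that a negative from a partial deletion cannot clear the motif.

If the strain passes, I'll prepare extracts in 50 mM Tris-HCl pH 7.5, 5 mM MgCl2, 10% glycerol and 1 mM ATP. I need wild type, the parent with its tail intact, and a known sensitive mutant alongside. Each gets 0, 0.1 or 1 μM Nas6. ATPγS added beforehand will be my protection control, and Rpn14 my negative control protein, since Hsm3 dissociates even wild type.

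Next I'll immunoblot 4% native gels, because peptidase activity could understate what is assembled. Each strain's untreated lane will tell me how much free particle was there already.

If the result is negative, I'll compare both deletions and the control strains at 0, 1 and 10 μM Nas6. If only the full deletion responds, I'll use it, and if both do, either will serve at that dose. If only the sensitive control responds, I'll measure affinity or gating.

I'll go ahead with the full deletion, but commit to the assay only after the viability and 26S checks.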